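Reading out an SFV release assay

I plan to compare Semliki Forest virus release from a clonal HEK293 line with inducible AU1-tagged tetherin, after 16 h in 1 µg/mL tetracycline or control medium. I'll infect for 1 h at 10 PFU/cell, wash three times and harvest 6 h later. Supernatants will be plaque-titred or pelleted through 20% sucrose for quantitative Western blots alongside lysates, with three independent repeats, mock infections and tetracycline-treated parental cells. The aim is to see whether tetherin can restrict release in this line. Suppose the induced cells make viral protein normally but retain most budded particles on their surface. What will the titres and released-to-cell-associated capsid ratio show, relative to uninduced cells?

Both will fall. Induced cells will give lower plaque titres and a lower released-to-cell-associated capsid ratio than uninduced cells.

Tethered particles have finished budding but stay attached to the cells, so they end up in the lysate. Less capsid will pellet through the sucrose, while lysate capsid will be similar or somewhat higher. As a rough illustration, retaining 80–90% of the particles that would otherwise escape would lower the titre five- to tenfold, and the ratio by about as much or a little more. The lysate band may barely change, because infected cells already hold plenty of unbudded capsid.

At 10 PFU/cell, nearly all cells are infected together, and the washes remove most of the inoculum, so the 6 h harvest mainly reflects one round of release. The parental cells will reveal any effect of tetracycline itself.

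Induction may well produce more tetherin than interferon would, which would matter if you were claiming that natural levels restrict SFV. Your question is whether tetherin can restrict release in this line, and high expression is a fair way to test that. Lower titres and a lower capsid ratio across the three repeats, with viral protein production intact and no comparable drop in parental cells, would show that it can.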